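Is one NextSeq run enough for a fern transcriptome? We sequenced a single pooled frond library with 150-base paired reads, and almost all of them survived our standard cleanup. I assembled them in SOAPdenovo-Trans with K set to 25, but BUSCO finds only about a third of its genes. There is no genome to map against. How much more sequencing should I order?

Illumina reads carry residual errors and adapters, and assemblers differ in how much cleaning they need. Light trimming slightly helps Trinity or Trans-ABySS but can halve BUSCO recovery with your setup. Before ordering anything, run Rcorrector on the raw reads, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Losing around a quarter is acceptable. Reassemble and compare BUSCO scores, since the benefit at your read length is uncertain. Also try k = 21 or multiple k-mers against Trinity, which SOAPdenovo-Trans can then rival or overtake.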